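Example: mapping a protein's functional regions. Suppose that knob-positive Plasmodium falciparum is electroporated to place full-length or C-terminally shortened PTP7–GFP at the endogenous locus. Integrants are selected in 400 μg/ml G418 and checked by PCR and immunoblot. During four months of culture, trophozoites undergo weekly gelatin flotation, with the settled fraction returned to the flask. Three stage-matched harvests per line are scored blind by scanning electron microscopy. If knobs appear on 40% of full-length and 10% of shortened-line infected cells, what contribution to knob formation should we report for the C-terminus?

Suppose we credited the C-terminus and later proved wrong. PCR and immunoblot would have confirmed the right PTP7, and blind scoring would have counted knobs accurately, but none would show whether the parasites still had their other knob genes. Cultured falciparum can spontaneously lose chromosome ends, notably the end of chromosome 2 carrying KAHRP. These parasites are knobless, grow well and would retain both the PTP7 construct and G418 resistance.

Such variants would need to make up much of a culture to explain your numbers, so what matters is whether anything enriches them. Here the gelatin step does. Knob-bearing trophozoites stay in the upper layer, while knobless infected cells settle with the rouleaux of uninfected cells. Returning the settled fraction therefore discards knobby parasites every week, for about seventeen rounds. As a rough illustration, just a twofold advantage per round multiplies the odds of being knobless about 100,000-fold, enough for a rare variant to take over.

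The full-length line is already a warning, since most of its mature infected cells should have knobs, yet only 40% do. The gap between 40% and 10% could simply reflect when knobless variants arose in each flask. Three harvests from one line share that history. A real truncation effect remains possible, but it cannot be separated from this selection.

You should report no contribution for the C-terminus from these data, neither 30 percentage points nor a 75% reduction. Both lines have probably been enriched for knobless variants. Check KAHRP by quantitative PCR or sequencing and by single-cell immunofluorescence, since ordinary PCR can stay positive in a mixed culture. Then restart from early stocks or fresh transfections of a parent enriched by keeping the floating fraction. Compare independent, KAHRP-intact clones after brief culture without further flotation, which could select against a true defect. Restoring knobs with full-length PTP7 would then establish the C-terminus's role.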